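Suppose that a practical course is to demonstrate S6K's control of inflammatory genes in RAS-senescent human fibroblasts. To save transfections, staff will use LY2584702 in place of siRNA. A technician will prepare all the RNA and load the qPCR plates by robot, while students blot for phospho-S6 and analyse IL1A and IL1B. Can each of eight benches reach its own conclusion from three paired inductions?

Novice pipetting will not blur the transcript data, because a robot loads the plates. The substitution matters more. When a convenient intervention replaces the one that established an effect, the size of that effect may not survive the exchange, however clearly an activity marker responds. Here most benches would probably see a convincing blot beside inconclusive qPCR, and decide that S6K has nothing to do with inflammation.

In this model the inhibitor shuts down S6 phosphorylation but trims IL1A and IL1B only slightly. Knockdown of either kinase does the reverse, lowering cytokines and largely sparing phospho-S6. The explanation is unknown.

Plan a pooled analysis of independent inductions, assuming a 20% reduction (0.32 cycles) for want of better figures. If a pilot gives a standard deviation of 0.4 cycles for paired differences, 80% power requires about 9.5(0.4/0.32)² + 3, or 18 pairs. The class's 24 would suffice. Retain combined S6K1/2 knockdown and add 25 nM Torin1 as shared positive controls.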